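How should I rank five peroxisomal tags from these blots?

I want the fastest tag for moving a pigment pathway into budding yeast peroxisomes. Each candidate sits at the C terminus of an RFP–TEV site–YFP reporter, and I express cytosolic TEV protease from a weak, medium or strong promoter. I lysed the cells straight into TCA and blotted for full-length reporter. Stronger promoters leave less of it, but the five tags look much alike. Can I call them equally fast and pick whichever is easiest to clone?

Best answer: Your bands record all the cutting that happened before lysis, wherever it took place. Peroxisomes import folded proteins along with their binding partners, so TEV can probably ride in on the reporter and keep cutting. That can hide even a tenfold difference between tags, and TCA cannot undo cleavage in living cells. Protease entry is inferred rather than demonstrated, but you can check your ranking by imaging.

Follow the RFP. If it is cut off before import, it stays in the cytosol. If it is cut off afterward, it stays in the peroxisome.

1. Keep your promoter series, and confirm matched protease levels between strains with a CFP fusion.
2. Dilute overnight cultures 50-fold into synthetic glucose medium and shake for six hours at 30 °C.
3. Image live cells on a confocal microscope with a 100× objective, identical settings and no saturated pixels.
4. Outline peroxisomes using YFP, which always keeps the tag. Subtract background, then divide mean peroxisomal RFP brightness by mean cytosolic RFP brightness to get B.
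5. Brightness reflects concentration, so convert it to the fraction imported with f = Bv/(Bv + 1 − v). Here v is the peroxisomal share of cell volume, about 0.0085. A B of 10 therefore means only about 8% imported.
6. Compare tags at one protease level that leaves measurable RFP in both compartments. Fast tags may need your strong promoter. The highest f wins.

Without protease, RFP should be punctate, and a cytosolic pool signals incomplete or saturated import. Without the tag or import receptor, it should be diffuse.

The fractions are approximate because peroxisomes are near the diffraction limit and the formula counts everything else as cytosol. The ranking holds if the strains share v. If peroxisome abundance differs, recalculate v as mean peroxisome volume times number per unit cell volume. Keep your blots as evidence that the protease works.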